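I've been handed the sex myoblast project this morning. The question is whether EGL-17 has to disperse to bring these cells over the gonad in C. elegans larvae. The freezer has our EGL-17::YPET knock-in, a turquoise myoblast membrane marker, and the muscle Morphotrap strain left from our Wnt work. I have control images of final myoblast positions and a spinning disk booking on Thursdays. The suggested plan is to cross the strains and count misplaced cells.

I can't rely on counts alone. Morphotrap catches Wnt but misses EGL-17::YPET despite the compatible tag, so normal positions would tell me nothing.

I'll express EGL-15(5A), the isoform this ligand uses, from the myo-3 promoter instead. Before scoring, I need to see YPET on muscles near the source only in sink animals. I should expect only about half the myoblasts to be misplaced, since depletion is partial. To show depletion directly, I'll compare ligand within correctly positioned, stage-matched myoblasts in sink and control larvae, keeping distance from confounding uptake.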